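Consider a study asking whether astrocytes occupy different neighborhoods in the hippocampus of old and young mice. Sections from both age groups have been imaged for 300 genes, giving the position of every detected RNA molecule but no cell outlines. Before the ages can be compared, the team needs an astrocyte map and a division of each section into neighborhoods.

Both maps require multigene signatures, which independent component analysis can extract from transcripts summed in squares. Start near 40 µm. Cell-sized squares can produce single-gene components, so an apparent astrocyte map might track Gfap alone, whereas wider, mixed squares can still be unmixed into cell types.

Because the lower limit may vary between tissues, test widths from 10 to 90 µm. Count each component's genes with loadings at least three standard deviations from its mean. Stay safely above the width where one-gene components multiply, and verify several astrocyte markers before clustering.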